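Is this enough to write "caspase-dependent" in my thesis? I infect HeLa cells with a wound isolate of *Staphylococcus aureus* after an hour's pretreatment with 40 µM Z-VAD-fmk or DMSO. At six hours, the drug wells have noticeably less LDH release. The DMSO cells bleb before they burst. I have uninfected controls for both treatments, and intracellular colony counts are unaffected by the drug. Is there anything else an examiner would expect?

It is not enough yet, because your inhibitor has a target in the bacterium. Z-VAD-fmk inhibits staphopain A, a secreted cysteine protease that promotes epithelial death with just that sort of blebbing. Most lysis at six hours can depend on this enzyme, so even partial inhibition might give substantial protection. Invasion, phagosomal escape and early replication do not need it, which is why equal counts cannot reassure you.

Here is what I would do.

1. Confirm that your isolate secretes staphopain A.
2. Assay the purified enzyme with a fluorogenic substrate at Z-VAD-fmk concentrations below, at and above 40 µM. Include vehicle, no-enzyme and E-64 controls.
3. Repeat the drug and DMSO infections with matched wild-type, staphopain A-deficient and complemented strains. Subtract the corresponding uninfected values and calculate protection as 1 − (drug LDH / DMSO LDH). Protection that survives in the mutant points to another target. If it disappears, the drug may be inhibiting either staphopain A or caspases downstream of it.
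4. Keep sampling until the mutant lyses enough cells for that ratio to mean something. Its killing is only delayed and may catch up by about ten hours.
5. Infect caspase knockout cells, and use live imaging in normal cells to see whether caspases activate before the membrane fails. Late activation does not show that they caused death.

Avoid two shortcuts. E-64d protection is equally ambiguous, since E-64 inhibits staphopain A more strongly than Z-VAD-fmk does. Adding protease to the medium will not help either, because this killing needs cytosolic bacteria.

Direct inhibition has been shown with purified enzyme, and how much it explains in cells is unknown. The drug-plus-mutant comparison and knockouts are reasoned controls that remain untested here. Caspases may still contribute, as may host cathepsins and calpains.

For now, give your percentage reduction at six hours and add: "This inhibitor acts on bacterial staphopain A as well as host caspases, so caspase dependence remains unresolved."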